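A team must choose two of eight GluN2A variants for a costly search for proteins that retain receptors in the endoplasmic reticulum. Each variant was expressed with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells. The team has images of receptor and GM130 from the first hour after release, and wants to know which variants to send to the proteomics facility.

Ranking by Golgi overlap is customary, but it assumes that exported receptors collect there. Golgi content roughly equals entry rate times residence time, so brief visits or little entry leave almost no signal. Normal GluN1/GluN2A accordingly can look retained.

Surface content equals delivery minus removal, and it rises clearly within an hour. Therefore, stain unpermeabilized cells for mNeonGreen 60 minutes after release and calculate (surface signal minus background) / native fluorescence. Choose the lowest variants relative to wild type, after excluding faster internalization. Reports vary between laboratories, so first verify both readouts with wild type.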